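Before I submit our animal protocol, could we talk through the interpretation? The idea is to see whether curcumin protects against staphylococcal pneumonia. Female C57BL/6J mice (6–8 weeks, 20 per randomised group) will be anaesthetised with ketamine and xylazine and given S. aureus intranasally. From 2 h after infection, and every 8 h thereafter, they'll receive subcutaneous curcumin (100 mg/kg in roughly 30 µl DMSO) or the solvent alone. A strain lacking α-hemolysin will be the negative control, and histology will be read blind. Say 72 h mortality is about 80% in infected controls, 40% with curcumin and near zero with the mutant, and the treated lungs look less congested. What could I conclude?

The solvent deserves a look first. Thirty microlitres of DMSO in an 18 g mouse is roughly 1.8 g/kg per injection, repeated about nine times. That is a substantial exposure and can irritate the skin, although each dose is well below the acutely lethal range. Both groups receive it, so any added burden is shared. To create your result, DMSO would have to cause about eight extra deaths among twenty controls while curcumin specifically prevented that toxicity. This is much less plausible than protection against an infection that can readily kill at this rate. Give the mutant group the same solvent schedule, since their survival would then exclude gross solvent lethality, though not every interaction with severe pneumonia. Your protocol should also justify neat DMSO and specify rotating injection sites.

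The larger concern is attributing the benefit to α-hemolysin. Survival with the mutant shows that lethal disease in this model depends on the toxin, but it does not show that curcumin acts on it. Dampening inflammation or reducing bacterial numbers could produce the same survival and histology, and both are credible for a compound with so many activities. With almost no deaths in the mutant group, treating those mice would not separate these explanations either. This limits the mechanistic claim but leaves the protection intact.

You could conclude that curcumin, started two hours after infection, reduces 72-hour mortality relative to vehicle in this model, with histology supporting less lung injury. Sixteen deaths versus eight gives a two-sided Fisher's p of about 0.02, although the size of the benefit remains imprecise. Define humane endpoints in advance, and take lungs at a fixed early time so that you aren't comparing dying controls with treated survivors. Bacterial counts from those lungs would help with mechanism. Toxin neutralisation, lasting survival and efficacy in established pneumonia would each need further evidence.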